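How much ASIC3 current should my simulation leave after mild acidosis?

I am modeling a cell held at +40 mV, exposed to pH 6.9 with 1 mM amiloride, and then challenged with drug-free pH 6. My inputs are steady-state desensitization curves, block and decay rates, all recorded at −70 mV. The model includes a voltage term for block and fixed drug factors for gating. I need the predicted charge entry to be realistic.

Your fixed factors will overpredict the current. Amiloride's midpoint shift almost vanishes at positive voltage as pore block weakens, so expect most channels to desensitize at pH 6.9 despite the drug. Its slowing of decay persists, so each effect needs its own voltage dependence.

Compute availability as 1/[1 + 10^(n(pH50 − pH))], where n is the slope, provisionally setting pH50 about 0.1 below control. Then measure both curves, block and decay at +40 mV with matched solutions before integrating charge. Evidence covers few voltages, so check any interpolation by recording.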